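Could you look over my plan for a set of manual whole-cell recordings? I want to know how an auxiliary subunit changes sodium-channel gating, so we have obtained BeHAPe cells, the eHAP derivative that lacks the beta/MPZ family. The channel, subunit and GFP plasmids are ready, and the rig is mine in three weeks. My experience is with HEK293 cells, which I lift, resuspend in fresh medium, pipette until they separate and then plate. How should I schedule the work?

Start making conditioned medium now, because your HEK293 routine needs to change. Fresh medium and pipetting shear both make BeHAPe cells bleb, which can prevent gigaohm seals altogether. Adding a beta subunit back does not cure this.

1. Grow BeHAPe cells to confluence in IMDM with 10% serum and culture them for another week. Filter that medium at 0.22 µm and store it at 4°C.
2. Meanwhile, sort the larger, spontaneously arising diploid cells by forward and side scatter. Avoid Hoechst, which is toxic to them.
3. Reverse-transfect with your plasmids and GFP. Expect roughly a third of the cells to turn green.
4. After 24 hours, lift with Versene, then wash and resuspend in conditioned medium.
5. Immediately pass the suspension through a 10 µm nylon mesh, and pipette gently and sparingly afterward. Pores about one cell wide replace most trituration, whereas a 35–40 µm strainer passes clusters.
6. Plate several sparse dilutions in conditioned medium on separate 35 mm tissue-culture plastic dishes. Pilot coverslips before relying on them.
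7. Record about 12–16 hours later, or up to 24, within 36–48 hours of transfection.
8. Change one dish at a time to bath solution and finish within about 30 minutes, including sealing and stabilization. You may get only one cell per dish.
9. Pick smooth, isolated cells of similar brightness. If your channel is NaV1.5, use 1.5–2 MΩ pipettes and accept 5–10 pF, 1–12 nA, access resistance below 6 MΩ and compensation above 90%. Selecting on expression means current density cannot measure trafficking.

Conditioned medium and low shear matter most. Versene and overnight recovery are working practice whose separate benefit is unknown. The advice rests on one laboratory's qualitative observations and only partly relieves blebbing, so estimate your yield in a pilot session. If blebs are widespread, check the medium, pipetting and bath time first.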